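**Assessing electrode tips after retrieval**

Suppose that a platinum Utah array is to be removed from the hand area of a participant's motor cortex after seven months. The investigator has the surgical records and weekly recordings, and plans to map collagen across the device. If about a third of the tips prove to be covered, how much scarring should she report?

Reporting a third as scarred could count the brain's original covering as new growth. Tissue on explanted tips can include native pia, and both pia and scar contain fibrillar collagen. Image the uncleaned array by second-harmonic generation, trace the vessels, and overlay them and the electrode grid on the pre-implant cortical photograph. Matching paths identify pia, though scar may accompany it. Check that region's recordings too, since large spikes argue against failed penetration. Report matched tissue as containing pia, and leave the origin of the remaining collagen unassigned.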